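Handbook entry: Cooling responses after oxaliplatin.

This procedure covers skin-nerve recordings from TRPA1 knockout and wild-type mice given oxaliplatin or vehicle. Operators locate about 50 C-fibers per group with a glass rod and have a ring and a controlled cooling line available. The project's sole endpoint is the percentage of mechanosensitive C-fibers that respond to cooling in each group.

1. Use the standard rod search. An additional ice search is needed when a project asks how strong the surviving cold responses can be, or whether a rare class has disappeared, because 50 units may contain none of that class. Here the endpoint is prevalence among mechanosensitive fibers, which the rod sample estimates directly. A rare class barely shifts that percentage, however hard it fires.

2. Accept each well-isolated C-fiber before cooling it. This prevents its cold response from influencing inclusion.

3. Use one holding temperature within 33–35°C throughout. A cooler start can conceal responses with warm thresholds.

4. Ring every accepted field and cool it to about 7°C in 60 seconds. Identical stimuli make the groups comparable.

5. Score responses blind, against a criterion fixed beforehand. Weak responses otherwise invite inconsistent calls.

6. Divide responders by all accepted units. Leave out any unit noticed only because it fired to cold, since it would inflate the estimate.

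7. Report confidence intervals that account for the animal, because fibers from one mouse are not independent.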